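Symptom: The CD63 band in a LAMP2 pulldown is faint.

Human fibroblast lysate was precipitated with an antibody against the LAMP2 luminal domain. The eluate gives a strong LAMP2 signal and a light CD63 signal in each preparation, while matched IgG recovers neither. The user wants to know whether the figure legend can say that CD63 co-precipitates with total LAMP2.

Action: Keep the legend. Faint CD63 becomes an assignment problem when it is credited to LAMP2B using the tail antibody ab18529, which can also capture LAMP2A and its partners. That claim calls for a LAMP2A blot and a LAMP2A knockout.

Here the antibody recognizes the domain shared by all three isoforms, and the claim concerns total LAMP2. It holds whichever isoform carries CD63, so no isoform controls are needed. Present the input, IgG and pulldown lanes at an unsaturated exposure, and give the lysis and wash conditions as usual.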